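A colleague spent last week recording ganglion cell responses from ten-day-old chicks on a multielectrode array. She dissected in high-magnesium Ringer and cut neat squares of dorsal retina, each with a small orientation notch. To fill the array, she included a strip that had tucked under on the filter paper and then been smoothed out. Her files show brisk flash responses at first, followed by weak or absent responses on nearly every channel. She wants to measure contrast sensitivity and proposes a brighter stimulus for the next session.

Light responses across a piece of chick retina can be lost through one small injury, because the injury can start spreading depression, a wave of depolarisation travelling a few millimetres per minute. Corners tend to trigger it even in high magnesium. Her notched square and the folded strip are therefore the first suspects, and brighter light would correct neither. The main change is to cut a rounded piece from tissue that has never folded.

She should work under infrared in oxygenated, high-magnesium Ringer, as follows.

1. Open the eye with minimal cuts, halve it dorsoventrally, and remove the vitreous.
2. Take a full-thickness central dorsal slab about 4 mm square, avoiding the pecten, optic disc and area centralis.
3. Place it ganglion-cell-side down on filter paper, and rest the paper briefly on absorbent tissue to flatten it.
4. Peel away the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
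5. Cut a piece 2–3 mm across from an area that never folded, going smaller if necessary.
6. Round every corner before moving it. Sketch its orientation, and make no notches or slits.
7. Transfer it on a spoon, steadying the margin with forceps. In the chamber, trim off the gripped tissue in a smooth curve.
8. Brush it into position ganglion-cell-side down, wick off the fluid, and add Ringer on top as soon as it meets air.
9. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

The benefit of rounding is a practical observation and has not been measured separately from magnesium and gentle handling. She should confirm that repeated flashes give stable responses across the array, as a good piece will for hours. If a milky front advances, she should inspect its starting point for a corner, fold or grip mark and correct that next time.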